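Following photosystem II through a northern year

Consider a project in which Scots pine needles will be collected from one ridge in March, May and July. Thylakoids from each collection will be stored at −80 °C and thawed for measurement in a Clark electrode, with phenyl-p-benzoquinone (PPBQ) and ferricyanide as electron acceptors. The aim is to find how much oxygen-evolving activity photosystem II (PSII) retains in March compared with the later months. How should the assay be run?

An oxygen trace records production minus consumption, and freeze-thawed pine thylakoids can consume oxygen under illumination even when acceptors are supplied. In air-saturated buffer, a July trace can turn downward and a March trace can go negative although PSII is working. The uptake is stronger in early spring, so it distorts the seasonal difference itself. Subtracting a dark baseline cannot remove a light-driven process.

The remedy is to remove oxygen first. Place 500 µL of storage buffer with 250 µM PPBQ and 500 µM ferricyanide in the chamber at 10–12 °C, and bubble nitrogen until the signal is zero. Add thylakoids containing 50 µg of chlorophyll. A further 8–10 seconds of bubbling is a workable way to regain zero. Stop the gas, seal, and give 60 seconds of light at 800 µmol photons m⁻² s⁻¹.

Expect slow net evolution in March and a late plateau in July. Because evolved oxygen could feed uptake again, describe the yields as net values. Purge all three collections identically, and compare the months on those yields alone.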